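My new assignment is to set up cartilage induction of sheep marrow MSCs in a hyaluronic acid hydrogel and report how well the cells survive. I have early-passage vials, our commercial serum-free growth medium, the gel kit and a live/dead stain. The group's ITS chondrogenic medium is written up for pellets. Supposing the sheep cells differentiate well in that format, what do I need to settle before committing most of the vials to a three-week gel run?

The medium comes first, because good pellets wouldn't tell me whether it sustains dispersed cells. Human marrow MSCs expanded in SPE-IV differentiate as pellets in serum-free ITS medium, yet die in that medium in agarose. For them, carrying 5% SPE-IV into induction gives good viability at day 10 and still lets them differentiate.

I have a different species, gel and growth medium, so I can't assume that either the failure or the fix carries over. That calls for a small pilot.

First, I'll expand one batch of sheep MSCs and reserve some fresh growth medium. Spare chondrocytes would save me a vial, but chondrocytes seem to survive the very conditions in which the human MSCs die, so they could approve a bad medium.

Second, I'll prepare two bottles of chondrogenic medium, one unchanged and one containing 5% of our growth medium. That is 2.5 mL in a final 50 mL, with the induction factors at the same concentrations in both. For my system, 5% is an opening value that I may need to adjust.

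Third, I'll cast a few gels from a single suspension and divide them between the two media immediately. The supplemented group must have its supplement from embedding onward.

Fourth, I'll feed both groups alike, borrowing the agarose schedule of daily changes for three days and then one every two to four days. The supplement stays in at each change.

Fifth, on day 10 I'll compare live/dead staining in the intact gels. If I digested them first, I couldn't separate death in culture from damage during release.

If the supplemented gels look healthy and the others don't, I'll keep the addition throughout induction. If both look healthy, the plain medium will do, and if both look poor, I'll adjust and repeat. I'll thaw one vial for the pilot and book the microscope for its tenth day.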